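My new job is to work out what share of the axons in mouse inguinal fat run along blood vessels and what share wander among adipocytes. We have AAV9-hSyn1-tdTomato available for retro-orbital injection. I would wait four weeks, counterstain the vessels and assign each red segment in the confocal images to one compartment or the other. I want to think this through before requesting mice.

A red segment appears only when the virus reaches a neuron, the promoter drives expression and enough protein travels into the axon. My shares will describe whichever fibres pass all three stages. With systemic AAV9-hSyn1 in this pad, that can be a small group that leaves out the tyrosine hydroxylase (TH) and CGRP axons. Scoring more images would only make a biased proportion more precise.

Not every lab gets the same result, so I will request a few pilot mice first, including one for saline to show me the autofluorescence. At four weeks I will co-stain for tdTomato, TH and CGRP. I will start from the marker channels and ask whether those fibres are red, both beside vessels and between adipocytes.

If they are, I will use our stock. If a class is missing, I will try AAV9-EF1α-tdTomato at the same dose and by the same route, since EF1α reaches both classes in this depot. Should both fail, I will review injection, titre and capsid. If EF1α supplies the missing fibres, I will accept its extra background and switch.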